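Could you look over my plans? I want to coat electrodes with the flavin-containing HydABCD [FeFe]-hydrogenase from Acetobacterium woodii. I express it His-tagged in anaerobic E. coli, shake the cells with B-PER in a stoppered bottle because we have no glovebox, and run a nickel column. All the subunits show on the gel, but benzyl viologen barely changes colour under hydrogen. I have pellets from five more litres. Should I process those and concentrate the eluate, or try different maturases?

A good gel shows that protein was recovered, but a multisubunit hydrogenase can come through detergent lysis purifiable and almost dead. You could be losing well over nine-tenths of the activity, which concentrating will not restore. Sonicate the remaining cells before changing maturases.

Saturate your buffers with nitrogen, and flush the pellets, suspension and extract with argon. That can protect the enzyme well enough without a glovebox.

Resuspend the cells in 50 mL of 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM dithiothreitol (DTT) and 2 mM flavin mononucleotide (FMN), with lysozyme and DNase I. Do not skip the DTT or FMN, since the damage could come from oxidation or cofactor loss as well as from detergent.

Sonicate at about 20% amplitude, 5 seconds on and 5 seconds off, for roughly 40 minutes, giving 20 minutes of pulses. Keep the tip submerged, blanket with argon and stay below 10 °C in ice water. Probes differ, so stop when protein release levels off. Spin in sealed tubes at 20,000 × g for 20 minutes at 4 °C, then load promptly onto nickel resin equilibrated in the same buffer minus FMN.

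Measure activity per milligram in both extract and eluate. Follow benzyl viologen at 578 nm and 37 °C in hydrogen-saturated buffer against a nitrogen-saturated control, starting with about 20 µg of purified enzyme. Confirm with hydrogen evolution from reduced methyl viologen. Neither assay proves activity with natural partners.

Some other [FeFe]-hydrogenases reportedly decay faster without fresh dithionite, so if your resin tolerates it, try buffers with and without it.

This advice rests on experience with a single complex, and yours may differ. Should you want to return to B-PER, first split a pellet and compare specific activities from both methods with matched additives.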